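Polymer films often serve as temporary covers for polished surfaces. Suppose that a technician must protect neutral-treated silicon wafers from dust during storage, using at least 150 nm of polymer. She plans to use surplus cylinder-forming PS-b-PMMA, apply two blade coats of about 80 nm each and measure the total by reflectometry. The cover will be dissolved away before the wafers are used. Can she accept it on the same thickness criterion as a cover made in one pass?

Coating history matters when a film's function depends on the direction of its cylinders. After annealing on a neutral substrate, two 80 nm coats give vertical PMMA cylinders where one 160 nm coat gives random ones, so an etch template needs a specified number of coats. A dust cover, however, only has to shield the surface and then dissolve, and domain orientation plays no part in either task. Measured total thickness is the appropriate criterion. The technician should apply both coats and accept covers that measure at least 150 nm.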